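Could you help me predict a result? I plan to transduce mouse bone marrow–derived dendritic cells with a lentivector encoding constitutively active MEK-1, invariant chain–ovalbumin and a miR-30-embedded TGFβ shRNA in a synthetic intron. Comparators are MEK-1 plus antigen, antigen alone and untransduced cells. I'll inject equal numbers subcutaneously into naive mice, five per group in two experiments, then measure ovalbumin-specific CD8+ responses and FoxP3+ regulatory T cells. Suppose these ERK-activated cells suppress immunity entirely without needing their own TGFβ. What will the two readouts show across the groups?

The hairpin must first survive vector production. A sense-oriented intron can be spliced from the genomic RNA before packaging, and Drosha cleavage can lower titre. Intron loss would leave MEK-1 and antigen intact, however, giving the same predicted phenotype. It matters for interpretation, so TGFβ knockdown needs confirming.

In the dendritic cells, aberrant splicing or hairpin toxicity could remove suppression independently of TGFβ. That would require substantial loss of MEK activity while antigen presentation persisted. Correct splicing releases the hairpin while preserving the message, and miR-30 scaffolds are generally well tolerated, making this unlikely at matched transduction.

After injection, silencing affects only the transferred cells. Host TGFβ remains available to support FoxP3 induction.

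Antigen alone should therefore give the strongest ovalbumin-specific CD8+ response, with regulatory T cells near baseline. MEK-1 plus antigen should give a much weaker CD8+ response and, most likely, more FoxP3+ cells, seen best among antigen-specific CD4+ cells. The shRNA group should resemble that MEK-1 group on both readouts, with no rescue of immunity. Untransduced cells should give background ovalbumin responses and baseline regulatory T cells.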